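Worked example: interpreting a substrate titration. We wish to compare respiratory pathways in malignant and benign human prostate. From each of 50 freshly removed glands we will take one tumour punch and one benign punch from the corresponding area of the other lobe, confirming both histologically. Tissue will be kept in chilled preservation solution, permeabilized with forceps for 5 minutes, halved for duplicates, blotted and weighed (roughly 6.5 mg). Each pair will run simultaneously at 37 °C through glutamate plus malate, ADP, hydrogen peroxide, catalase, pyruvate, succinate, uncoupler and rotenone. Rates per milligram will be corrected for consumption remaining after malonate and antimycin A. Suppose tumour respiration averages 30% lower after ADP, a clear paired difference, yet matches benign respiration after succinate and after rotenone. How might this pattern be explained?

Permeabilized tissue respirometry was developed largely on muscle, where fibres tease apart evenly and wet weight tracks a fairly uniform cell population. Your prostate punches mix epithelium, stroma and luminal fluid, so two sites could differ regardless of cancer. However, random site variation will largely average out over 50 anatomically matched, histologically confirmed pairs. A systematic shortage of mitochondria per milligram large enough to explain 30% should also lower the rate after rotenone, and yours matches.

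The method also relies on substrates reaching the mitochondria, and forceps might open tumour and benign tissue differently. But succinate also crosses intact membranes poorly, and restricted oxygen diffusion or cytochrome c loss should show most at the highest rates. Your gap disappears there, making these unlikely explanations.

The peroxide deserves a look because it comes between the difference and the match. It can inhibit NADH-supplying enzymes such as 2-oxoglutarate dehydrogenase, and catalase does not undo damage, so a greater loss in benign tissue could narrow the gap. It cannot cause the initial deficit, though, and hiding a general 30% deficit would require a similarly large, benign-selective loss in the comparatively resistant succinate pathway. That is unlikely, and your traces will show how much narrowing occurs at this step.

The likeliest explanation is that your tumours have a selectively lower capacity for glutamate plus malate respiration, which feeds complex I, while succinate oxidation through complexes II, III and IV is preserved, as measured after peroxide. Because the pathways converge on ubiquinone and are not fully additive, extra substrates can fill the shortfall without any increase in complex II. To locate the limitation, look at your pyruvate step. If pyruvate lifts tumour respiration to the benign rate, suspect glutamate transport or metabolism. If the gap persists until succinate, complex I or shared NADH supply is the better candidate.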